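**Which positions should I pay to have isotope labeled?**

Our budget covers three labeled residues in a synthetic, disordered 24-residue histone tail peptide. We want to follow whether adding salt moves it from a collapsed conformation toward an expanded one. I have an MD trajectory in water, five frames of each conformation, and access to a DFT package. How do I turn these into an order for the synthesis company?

**Best answer**

The natural first move is to run DFT on the peptide plus its hydration shell and buy labels wherever the difference is largest. That could waste your money. Every frame traps its waters in different positions, so with five per state a large difference may be chance, while real ones vanish in the spread. Base the order on calculations with a continuum and no water molecules. Amide protons will come out too low, but a bias shared by both states does not affect the ranking.

Make sure each group of frames is one representative plus its four best matches (about 2 Å RMSD at most). Optimize the peptide with PM7 while the inner water shell stays frozen, then strip that shell.

Feed the structures to UCBShift-X, SPARTA+ and PPM before anything expensive. They generally tell states apart at least as clearly as DFT, though for fewer nuclei. Follow with GIAO calculations using ωB97X-D3/cc-pVDZ and COSMO at ε = 78.4, splitting into capped fragments if necessary (each residue plus all residues within 4 Å). Your shifts are δ = σ(reference) − σ + δ(reference).

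Now take the state means m and standard deviations s, and rank every nucleus by S = |m₁ − m₂| / √[(s₁² + s₂²)/2]. Don't restrict yourself to alpha carbons, because atom type won't identify the winners. You want S above 3.29, and should expect three quarters or more to miss it.

Order the three residues whose carbons or nitrogens pass in several methods, with gaps large enough to measure. Be cautious where an amide swaps water for an internal hydrogen bond, since the bias may then differ between states. Existing spectra are ensemble averages and serve only to expose offsets.

Labs disagree on how well this works, and a high score is no guarantee of correctness. Before paying, recompute your shortlist with waters to see whether they mainly widen the spread or move the gap.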